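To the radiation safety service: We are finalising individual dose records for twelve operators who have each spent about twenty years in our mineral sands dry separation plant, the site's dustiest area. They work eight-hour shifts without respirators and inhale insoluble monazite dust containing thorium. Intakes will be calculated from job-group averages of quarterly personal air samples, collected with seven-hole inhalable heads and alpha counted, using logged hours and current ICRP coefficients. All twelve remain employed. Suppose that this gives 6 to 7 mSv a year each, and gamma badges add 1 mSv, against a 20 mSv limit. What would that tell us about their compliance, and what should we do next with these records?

Your total of 7 to 8 mSv leaves room for the inhaled dose to be about three times the estimate before the limit is reached. The badges hardly matter, since doubling them adds only 1 mSv. Errors in logged hours should be tens of percent at most, and there is no respirator factor to get wrong. Alpha absorption in the filter deposit lowers the count, but probably modestly.

The link between sampled air and each person's intake is much weaker. Four samples a year cover about 2% of one operator's shifts. Pooling steadies the mean, but can still miss brief, very dusty cleaning and spillage jobs, and it erases persistent differences between people, which can reach twofold. Seven-hole heads can also undercollect coarse dust, although those particles deliver less dose. Together these errors could use up your margin, and twenty years of the same sampling would not average out a bias.

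There is an independent record in the operators themselves. At a few hundredths of a millisievert per becquerel of alpha activity, your estimate implies roughly 50 Bq of thorium-232 inhaled annually, or 1,000 Bq in total. Insoluble monazite clears from the deep lung over many years, so retention of a few percent leaves a few tens of becquerels.

That burden is marginal for chest counting, while urine contains little and faeces mainly reflect recent days. Exhaled thoron should be measurable, however, and despite uncertainty in the fraction escaping the grains, it should help reveal a severalfold excess. All twelve are still available to measure.

These figures suggest compliance but do not establish it for any individual. I consider underestimation a substantial, unproven risk, and an exceedance possible. Keep the records provisional and arrange calibrated thoron-in-breath measurements for all twelve, after a few days away from the plant. Finalise each record once the measured lung burden has been reconciled with that predicted from the operator's exposure history.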